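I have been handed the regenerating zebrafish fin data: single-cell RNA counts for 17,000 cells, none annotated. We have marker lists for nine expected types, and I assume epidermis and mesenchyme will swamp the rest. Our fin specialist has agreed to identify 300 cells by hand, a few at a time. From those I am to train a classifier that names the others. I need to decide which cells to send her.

Her time should go to cells the model cannot place, but some of those will be doublets. Could I dodge them by asking for cells near the 75th percentile of uncertainty? No. On cleaned data, that tends to train a worse classifier than random picking, while taking the most uncertain cells tends to train a better one. The reason is unproven, but a narrow band probably loses both the difficult tail and the breadth of a random draw. Doublets need their own step.

So I will run a doublet detector first, remove what it flags, normalize, and compute about 20 principal components.

For a starting set, I will cycle through the nine types, each time taking the remaining cell with the highest mean expression of that type's markers, until I have about 20. A random start could easily miss the pigment cells. Once she has labeled these, I will fit a random forest on the components.

For every unlabeled cell, I will calculate entropy over its predicted class probabilities, H = −Σ p log₂ p. She gets the ten highest. Then I refit, rescore and send ten more, which makes 28 rounds in all. If a cell looks like two stuck together, she can reject that one, and I will keep drawing from the top.

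I should tally the types as they come in. A missing type that resembles a labeled one might be confidently misnamed and never reach her.

I cannot promise how much we will gain in fin, or that the ranking holds if many doublets survive or her calls are unreliable. If I can find annotated fin data, I will compare this with random selection at equal budgets over about ten train-test splits, scoring held-out balanced accuracy. Even a retreat to the 95th percentile would have to pass that check first.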